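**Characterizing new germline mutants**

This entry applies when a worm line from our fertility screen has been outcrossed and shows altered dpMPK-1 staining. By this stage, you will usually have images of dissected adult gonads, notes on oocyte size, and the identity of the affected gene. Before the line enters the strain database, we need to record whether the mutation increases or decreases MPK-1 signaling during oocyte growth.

Base the entry on where staining changes and on genetic interactions. Brightness alone can give the wrong sign: rskn-1 loss adds dpMPK-1 in the loop but acts like reduced signaling in sensitized animals.

1. Prelabel mutant and wild-type gonads with different marker antibodies, pool them for dpMPK-1 staining, and image one slide with exposure set on wild type. This keeps handling differences from resembling genotype differences.

2. Score early pachytene, midpachytene, the loop and proximal oocytes separately. The small oocytes of activated Ras are attributed to early pachytene activation, which hastens meiotic progression. Loop signal alone does not produce them.

3. Compare the pattern with oocyte size. If only the loop changes, oocytes are normal, and the protein is an ERK substrate, consider that the mutation may suppress Ras. Size alone is also inconclusive, since ooc-5 mutants have small oocytes with normal staining.

4. Make doubles with both weak mpk-1 and activated let-60. This step carries the most weight. Worsening the large mpk-1 oocytes while correcting the small let-60 oocytes means the mutation lowers this output. The opposite pattern indicates loss of an inhibitor.

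5. Examine every genotype at 20 and 25 °C, because even null phenotypes can depend on temperature.

6. Check HTP-1 phosphorylation and look for pachytene nuclei past the loop. Less substrate phosphorylation and persisting nuclei support reduced signaling independently of dpMPK-1.

7. Put lip-1 lines through the same tests. Labs find reduced, normal or elevated staining with the same allele. Even with low bulk phospho-MPK-1, these mutants can show extra damage-induced apoptosis that weak mpk-1 suppresses.

8. Record the direction together with the region, output and temperature. Do not borrow an effect size or mechanism from rskn-1, whose interactions rest on one deletion and mostly qualitative imaging.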